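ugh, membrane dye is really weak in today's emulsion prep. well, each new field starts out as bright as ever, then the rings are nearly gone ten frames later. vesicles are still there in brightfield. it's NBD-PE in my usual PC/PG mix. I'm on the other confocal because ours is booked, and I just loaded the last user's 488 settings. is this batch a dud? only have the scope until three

Your batch is probably fine. Rings that start bright in every new field and fade as you scan are photobleaching. NBD bleaches easily, and the last user's settings may be giving it far more light than you normally do.

Turn the 488 down to around 0.2 to 1% as a starting point, bearing in mind that percentages don't transfer between scopes. Switch off averaging, use 512 by 512 with a dwell time of about 1 µs, and back off the zoom if it's high. Recover the signal by raising the gain and opening the pinhole to 1.5 to 2 Airy units. Check the emission window too, since NBD peaks near 535 nm and a narrow GFP band wastes much of it. About 500 to 600 nm works if it's your only dye.

Then take ten frames of a fresh field. If the last looks much like the first, carry on. If it still fades, focus in brightfield and take one fluorescence frame per field, which is enough for sizes and counts before three. Stay out of live mode between captures, and save the settings for next time.

If you need long time series in future, use 0.1 to 0.5 mol% rhodamine-PE with the 561 line, as it lasts much longer.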